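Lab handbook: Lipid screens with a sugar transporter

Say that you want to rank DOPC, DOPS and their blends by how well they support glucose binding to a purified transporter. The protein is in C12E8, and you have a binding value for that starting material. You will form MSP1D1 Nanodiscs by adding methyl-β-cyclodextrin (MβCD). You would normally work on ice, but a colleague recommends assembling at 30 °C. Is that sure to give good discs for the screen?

No, it is not certain. Warmth improves the yield and uniformity of empty DOPC and DOPS discs in this system, but the benefit for loaded discs is unestablished, and your transporter might lose activity. Settle the temperature first, so that poor preparation isn't mistaken for a lipid preference.

1. Prepare matching 100 µl aliquots for 4, 20 and 30 °C. Fluid lipid alone does not guarantee good assembly, so ice needs testing too.
2. Equilibrate for 5 minutes, mix in one mole of MβCD per mole of total C12E8, and incubate for 10 minutes. Each 0.1% (w/v) of detergent is 1.86 mM.
3. Compare size-exclusion traces at 280 nm. A lower, broader, earlier peak points to poorer assembly.
4. Resolubilise samples and compare glucose binding with the starting protein, since a sharp peak cannot show function.
5. If every condition is poor, recheck the detergent, scaffold and lipid amounts.
6. Take the coolest adequate temperature if cooler samples match or warming costs activity. Otherwise, run the screen with assembly at 30 °C.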